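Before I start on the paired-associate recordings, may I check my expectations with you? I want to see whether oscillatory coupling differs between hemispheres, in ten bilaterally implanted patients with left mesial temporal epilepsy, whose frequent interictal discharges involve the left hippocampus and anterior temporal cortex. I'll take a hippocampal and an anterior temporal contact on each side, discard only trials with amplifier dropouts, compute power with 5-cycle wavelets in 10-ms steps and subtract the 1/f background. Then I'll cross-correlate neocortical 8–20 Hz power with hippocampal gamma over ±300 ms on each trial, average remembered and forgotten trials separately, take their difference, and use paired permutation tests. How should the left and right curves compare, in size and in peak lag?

I start with what wavelet power responds to, which is any energy in the band, rhythmic or not. An interictal spike is large and sharp, so it raises 8–20 Hz and gamma power together. Your discharges involve both left contacts, and rejecting only dropouts keeps them all. Subtracting the 1/f background won't remove these transients, since they rise far above it.

So what would I see with no oscillatory coupling at all? Each discharge would put a power burst in both left channels, separated by its propagation time, probably a few tens of milliseconds. The cross-correlation would show a strong peak near that delay, broadened by the wavelets, whose temporal standard deviation is roughly 40–100 ms at 20–8 Hz. Because spike power can exceed background many times over, even a minority of affected trials could outweigh subtle physiological coupling. With frequent discharges, I think that is likely.

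Would the memory subtraction rescue it? Only if discharges were equally common and similar in both conditions. Hippocampal discharges tend to disrupt encoding and retrieval, so I expect more on forgotten trials. The artifact would then survive as a negative remembered-minus-forgotten difference, and a permutation test could declare it significant because all ten patients have the focus on the same side.

I therefore expect larger left curves, especially for forgotten trials, peaking at a short lag set by discharge propagation, with hippocampus leading if the spikes start there. The left difference curve will probably dip near that lag, while the right curves should be smaller and need not share it. That asymmetry would not establish lateralized oscillatory coupling. I would detect discharges in the raw traces, exclude affected trials from both sides with about a second's margin, match trial counts and recompute. Even a surviving difference would compare diseased with healthier tissue, so a claim about hemispheres would also need patients with right-sided foci.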